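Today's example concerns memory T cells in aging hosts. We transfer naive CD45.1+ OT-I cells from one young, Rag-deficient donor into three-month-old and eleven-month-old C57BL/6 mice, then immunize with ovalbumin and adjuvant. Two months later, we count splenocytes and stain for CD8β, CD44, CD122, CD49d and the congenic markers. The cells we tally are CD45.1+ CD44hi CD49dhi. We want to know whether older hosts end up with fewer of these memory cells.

With these markers and these ages, you may be thinking about Ly49+ regulatory CD8 cells. Recall when they cause trouble. If we count a mouse's own virtual memory cells as CD44hi CD122hi CD49dlo, regulatory cells land in the same gate. Because they peak in middle age, they exaggerate the apparent increase, and we must separate them by Ly49. Laboratories disagree somewhat about that pattern, so verify it with your own staining if you ever do that experiment.

Now look at whose cells we are counting today. They carry the donor's congenic marker, and they began as naive cells with a single receptor specificity. They are also CD49d high, as we expect after meeting antigen. However many regulatory cells an older host has accumulated, those cells lack CD45.1 and stay outside our tally.

So we proceed in the ordinary way. Multiply each spleen's live cell count by the fraction of live cells in the donor memory gate, and compare the two age groups. The existing panel answers our question.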